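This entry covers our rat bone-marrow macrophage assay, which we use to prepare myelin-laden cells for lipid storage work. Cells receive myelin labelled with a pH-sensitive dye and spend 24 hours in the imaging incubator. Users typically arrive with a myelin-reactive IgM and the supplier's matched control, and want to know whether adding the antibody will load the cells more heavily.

1. Include vehicle wells with cells and myelin beside both antibodies on every plate. Control IgM can reduce uptake, so outperforming it does not demonstrate heavier loading.
2. Match doses and buffers, remove preservatives, and use 0.5% serum without heat inactivation. Formulation can affect the cells, and enhancement may need complement.
3. Collect images at two-hour intervals and integrate the background-subtracted signal, because groups may separate late.
4. Record antibody/vehicle, control/vehicle and antibody/control for at least three independent experiments. Derive confidence intervals from the log ratios, since these effects are multiplicative.
5. Adopt the antibody only if the antibody/vehicle interval is wholly above 1, as this measures the gain over ordinary loading. Describe that gain as specific only if antibody/control also clears 1.
6. Repeat with another nonbinding IgM if the control differs from vehicle. Suppression is documented only narrowly, in microglial cultures, so no standard correction applies to our macrophages.
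7. Verify loading by measuring CNPase in lysates with both controls present, because the control's effect can change with readout and timing.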